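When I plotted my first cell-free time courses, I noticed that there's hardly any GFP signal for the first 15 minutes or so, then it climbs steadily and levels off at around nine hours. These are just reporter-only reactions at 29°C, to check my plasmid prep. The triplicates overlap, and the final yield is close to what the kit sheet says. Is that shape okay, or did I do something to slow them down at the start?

That shape is normal, and nothing suggests you slowed them down. With overlapping triplicates and a yield close to the kit's figure, your plasmid prep is good to use.

The curve has three expected phases:

1. The lag is the time needed to transcribe and translate the first GFP, then let it fold and form its chromophore. The plate is also warming up, so 15 minutes at 29°C is unremarkable.
2. The steady climb comes when mRNA production and decay roughly balance, giving a fairly constant rate of protein synthesis.
3. The plateau comes as energy and substrates run down and byproducts build up. GFP is stable, so the signal stays put, and nine hours is a reasonable lifetime for a batch reaction.

Save some aliquots of this prep as a positive control for later runs, and keep the volume, temperature and reader gain the same so the curves are comparable. For endpoint comparisons, reading at about 12 hours puts you safely on the plateau.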